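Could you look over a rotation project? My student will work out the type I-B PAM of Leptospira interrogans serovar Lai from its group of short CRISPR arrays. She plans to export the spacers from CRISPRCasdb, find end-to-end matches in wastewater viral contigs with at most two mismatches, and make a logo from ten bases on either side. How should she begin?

People usually search the export directly, but here each listed spacer includes roughly eight bases of repeat. Those can exhaust her mismatch allowance on a true target and, if they sit on the PAM side, push her window past the motif. Have her remove duplicates, point all spacers the same way, and line them up left-justified, then right-justified. An end block common to nearly all belongs in the neighboring repeat. Moving it makes the repeat whole, though the gain in hits hasn't been tested. She should move it, then search and take flanks from the new edges.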